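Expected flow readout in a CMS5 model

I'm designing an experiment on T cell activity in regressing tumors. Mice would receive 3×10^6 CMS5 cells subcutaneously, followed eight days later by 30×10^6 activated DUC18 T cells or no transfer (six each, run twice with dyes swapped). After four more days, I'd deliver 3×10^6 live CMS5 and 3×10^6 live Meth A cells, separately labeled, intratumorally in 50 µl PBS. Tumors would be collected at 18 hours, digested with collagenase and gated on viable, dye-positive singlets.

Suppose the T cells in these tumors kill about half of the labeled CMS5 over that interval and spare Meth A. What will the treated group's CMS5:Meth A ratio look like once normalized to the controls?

The detail that stands out is the size of the injection. Six million live tumor cells is twice the original inoculum, delivered into the very tumor you want to observe, so it is reasonable to ask whether it changes that tumor's growth during the assay.

Over a week or two it might, but you are collecting at 18 hours. That allows roughly one division at most, and probably less for freshly injected cells. At a rough 1 to 3 picoliters per cell, you are adding about 6 to 18 µl of cells to a tumor that has been established for twelve days. More importantly, your readout is the ratio of two labeled populations, and it does not depend on tumor size. Both populations experience the same needle injury, fluid pressure and leakage, and the control mice receive the same injection. To shift the result, the injection would have to favor one line over the other, and do so differently in treated mice, within those 18 hours. There is little reason to expect that on a scale comparable to 50% killing.

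**The normalized CMS5:Meth A ratio should be about 0.5.**

The raw control ratio need not be 1, because the two lines may differ in survival, division and recovery after collagenase. Those shared differences divide out. For example, if controls give 0.8, treated tumors should give about 0.4, and 0.4/0.8 = 0.5. Specific killing is then 100 × (1 − 0.5), or 50%.

Calculate the ratio for each mouse and divide it by the mean control ratio from the same run, so that each dye orientation has its own baseline. Controls will center on 1 and treated mice will scatter around 0.5 in both runs, with the depleted population switching fluorescence channels when you swap the dyes.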